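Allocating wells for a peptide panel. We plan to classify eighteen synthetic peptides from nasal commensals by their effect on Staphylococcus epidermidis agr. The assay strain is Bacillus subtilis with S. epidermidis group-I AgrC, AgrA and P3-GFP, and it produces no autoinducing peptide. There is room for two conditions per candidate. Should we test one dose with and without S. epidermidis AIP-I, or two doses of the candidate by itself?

Fluorescence in this strain rises when an added peptide stimulates AgrC, and blocking shows only when there is a signal to block. Alone, most inhibitors therefore look inactive, while some actually activate the receiver. A second dose resolves neither case, so choose the layout with and without AIP-I.

1. Copy the complete S. epidermidis setup, including its agr proteins, P3 promoter, TSB and 0.01% xylose. Together these give a window above thirtyfold.

2. Compare uninduced, induced, and induced plus AIP-I cultures, so that you know your own window. If it is small, try less inducer first and recheck known inhibitors.

3. Add each candidate at 1 µM, with and without 200 nM AIP-I, and read at 24 hours. Expect the mixture to reveal even those inhibitors that activate alone.

4. Score single additions against vehicle and mixtures against AIP-I alone. Keep both scores, because a rise in the first with a drop in the second may mean partial agonism in this reporter.

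5. Confirm apparent activators in an S. epidermidis reporter before listing them as native activators.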